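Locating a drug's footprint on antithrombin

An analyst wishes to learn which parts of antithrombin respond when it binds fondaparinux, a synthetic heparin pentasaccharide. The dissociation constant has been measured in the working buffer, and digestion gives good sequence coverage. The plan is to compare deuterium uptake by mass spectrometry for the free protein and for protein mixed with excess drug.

Excess ligand can be troublesome with full-length heparin, whose chains bind several proteins and may produce global protection and poor coverage. Such experiments begin near five proteins per chain, with brief labeling and a titration to check the ratio, because results differ among laboratories.

Fondaparinux, however, is five sugars long and accommodates one antithrombin. The analyst should saturate as planned. Occupancy equals L/(Kd + L), where L is free drug after dilution into deuterium, so twenty times Kd gives about 95%. Routine inspection of coverage and spectra then precedes the comparison.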